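When a control leaves out an entire addition, the property that interests you gets credit for everything the addition does.

In fly larvae, genes are switched on in muscle with a driver called Gal4. For unknown reasons, the driver itself can shrink the muscle's response to packets of neurotransmitter. A comparison with wild-type larvae blames this on the gene being driven.

In a test tube, the shortened enzyme HUWE1 can need a carrier protein to build ubiquitin chains, yet accept one that cannot carry ubiquitin. The evidence is thin and the mechanism unknown, but omitting the carrier plainly removes both its presence and its chemistry. Both controls change two things at once.

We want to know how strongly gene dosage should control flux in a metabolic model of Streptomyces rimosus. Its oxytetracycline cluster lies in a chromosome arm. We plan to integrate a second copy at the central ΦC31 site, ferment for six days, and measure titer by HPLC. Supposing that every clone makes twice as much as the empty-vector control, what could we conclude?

Here too, one addition makes two changes, so either could take the other's credit.

| Case | Credited | Also missing from the control |
|---|---|---|
| Fly | Driven gene | Driver |
| Enzyme | Carrier's chemistry | Carrier's presence |
| Streptomyces | Copy number | A cluster in new surroundings |

Even an exact doubling shows only that the integrated cluster helps, and the model could exaggerate dosage. One relocated copy can yield as much as two copies, probably through its new context. It can also give no gain. Labs' results are mixed, so test your strain.

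An inactive cluster cannot show how well a working one performs there. Instead, delete the native cluster, confirm that production stops, and integrate one verified copy at ΦC31. Ferment several clones beside the other strains. If they match the two-copy strain, relocation suffices. If they match the empty-vector control while two copies give more, dosage is supported.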